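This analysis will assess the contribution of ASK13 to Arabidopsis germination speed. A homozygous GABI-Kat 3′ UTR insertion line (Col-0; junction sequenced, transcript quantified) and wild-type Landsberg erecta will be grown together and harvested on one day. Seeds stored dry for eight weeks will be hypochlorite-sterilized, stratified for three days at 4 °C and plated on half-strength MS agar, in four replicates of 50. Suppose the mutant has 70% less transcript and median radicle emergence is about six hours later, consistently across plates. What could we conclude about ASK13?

I'll follow the seed from its parent to the six-hour figure. Growing and harvesting together evens out the maternal environment, but the mutant seed inherits a Col-0 genome and the control a Landsberg erecta one. Those accessions differ at many loci affecting dormancy and germination, and every later step carries that difference along.

Eight weeks of storage and three days of cold remove much of the dormancy, so could they erase it? They may shrink it, but accessions can after-ripen and respond to cold differently, and their seed coats may respond differently to bleach. Even nondormant seeds can differ in speed. Background need only contribute six hours to explain everything, which is quite plausible, and consistent plates would simply reproduce it.

The transcript has the same problem. A 3′ UTR insertion can destabilize the message, but a 70% reduction measured against Landsberg could partly reflect natural expression differences.

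I could therefore conclude only that this line germinates later than Landsberg, with no effect attributable to ASK13. I would grow Col-0, ideally wild-type siblings of the mutant, alongside it and repeat both measurements. If the delay persists, complementation or a second allele would tie it to ASK13.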